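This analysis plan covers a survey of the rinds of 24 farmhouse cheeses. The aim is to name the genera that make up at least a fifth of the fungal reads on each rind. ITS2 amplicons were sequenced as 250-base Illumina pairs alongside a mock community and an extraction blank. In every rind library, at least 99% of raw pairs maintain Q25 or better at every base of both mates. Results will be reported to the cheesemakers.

We will use the standard DADA2 ITS workflow. That workflow can misrepresent a community when some taxa produce reads whose quality plunges partway along. Their pairs are lost in filtering or merging unless the tails are first removed with a sliding window. In these libraries, practically all raw pairs are sound from end to end. The remainder is far too small to conceal a genus holding a fifth of the reads, so no window trimming will be added.

1. Primers and any read-through into the opposite primer will be removed with Cutadapt, keeping the mates synchronized.
2. Reads will pass through filterAndTrim using maxN=0, maxEE=c(2,2), truncQ=2, minLen=50 and truncLen=0. Fixed-length truncation is avoided because ITS2 length differs among fungi.
3. Forward and reverse error rates will be estimated separately with learnErrors, and each direction will be denoised with dada.
4. Mates will be joined with mergePairs at the default minimum overlap of 12 bases. We will then build the sequence table and remove chimeras with removeBimeraDenovo.
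5. Counts at each stage will be tabulated against the raw totals. Any rind with an exceptional loss will be examined before it is reported.
6. Variants will be classified against UNITE with assignTaxonomy and summed by genus. Fungal variants without a genus assignment will remain in the total as unclassified.
7. The blank will be inspected for contaminants, and the mock will be checked for its expected members. Its proportions need only agree roughly, given differences in genome size and ITS copy number.
8. For each cheese, a genus's share will be its read count divided by all retained fungal reads. Genera with a share of 0.20 or more will be listed.

The report will explain that these figures describe proportions of sequences and do not directly measure fungal biomass.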